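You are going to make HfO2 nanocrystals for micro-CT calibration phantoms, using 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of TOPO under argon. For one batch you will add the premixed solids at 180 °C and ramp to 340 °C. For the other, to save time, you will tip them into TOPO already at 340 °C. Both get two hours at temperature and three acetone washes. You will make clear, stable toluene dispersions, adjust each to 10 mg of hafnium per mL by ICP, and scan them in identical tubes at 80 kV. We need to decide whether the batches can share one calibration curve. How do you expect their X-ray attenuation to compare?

The two batches begin with the same ingredients but have different heating histories. Adding solids at 340 °C will probably change nucleation, so the particles may differ in size, shape and crystallinity. We need to work out whether any of that reaches the detector.

At 80 kV, attenuation depends essentially on which atoms lie in the beam and how many there are. Hafnium dominates the added absorption, and its K edge, near 65 keV, is an inner-shell property that barely responds to crystal structure. The particles are also far smaller than a voxel, so the scanner averages over them, whatever their shape.

Hot addition could lower the yield or leave some hafnium incompletely converted. However, you set the concentration by ICP after washing, so losses are corrected, and any surviving molecular hafnium absorbs just as well per atom.

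What else might accompany those 10 mg? Smaller particles carry more phosphorus-containing ligand and perhaps more chloride. These elements absorb roughly a tenth as strongly per gram as hafnium at the relevant energies, and the ligand's carbon and hydrogen mostly replace similar toluene. After three washes, the difference between batches should be a small correction to an already small contribution.

Settling would matter, because it changes the local concentration, but clear, stable dispersions make that unlikely during a scan. Beam hardening should affect both equally, given identical tubes, solvent and hafnium loading. That leaves the concentration measurement itself. Hafnia is hard to dissolve, so the ICP values are only as good as the digestion, although nothing here suggests a problem.

I expect the two batches to attenuate the same within ordinary measurement error, probably a few percent, and I would use one calibration curve. I am very confident of this on physical grounds. My only precaution would be to digest both completely, using the same fluoride-containing procedure, and measure them in the same ICP run.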